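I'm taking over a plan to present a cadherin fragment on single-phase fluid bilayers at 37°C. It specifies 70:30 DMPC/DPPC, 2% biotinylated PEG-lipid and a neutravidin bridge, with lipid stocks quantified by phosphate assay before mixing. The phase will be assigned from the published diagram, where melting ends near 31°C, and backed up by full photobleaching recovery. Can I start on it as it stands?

A wrong lipid ratio would be the obvious fear, but the phosphate assay covers that. What bothers me is relying on reference data for only part of what we're building. A narrow margin above a transition can vanish once another component is attached.

Our margin is six degrees, and the component missing from the diagram is neutravidin. Its binding gives this mixture domains under 300 nm, which seem to be gel, for reasons unknown. Recovery won't warn me, since anchors simply pass between them. I'd write "single phase" when all I had shown was connected fluid.

So I need two additions first. I'll image 3 µm fields by atomic force microscopy at 37°C, add our working load of neutravidin, and reimage after an hour. I'll also compare diffusion on our mixture, on 80% and 90% DMPC, and on DMPC alone, holding support, anchors, loading and temperature constant. If coupling brings patches and our mixture runs even 15% slow, I'll switch to a composition comfortably within the fluid plateau.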